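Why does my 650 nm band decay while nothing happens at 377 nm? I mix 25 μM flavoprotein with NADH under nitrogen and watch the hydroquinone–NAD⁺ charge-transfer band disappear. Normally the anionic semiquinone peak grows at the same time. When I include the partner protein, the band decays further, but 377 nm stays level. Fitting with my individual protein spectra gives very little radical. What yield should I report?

Hold off until you have counted spins by electron paramagnetic resonance (EPR). Your partner might be producing more semiquinone while making it absorb less through binding. Spectra of the individual proteins cannot describe that change, so the fit would come out low.

Freeze both reactions at matching endpoints, and include unreacted protein as a background. Run them alongside known spin standards at the same nonsaturating settings, then use double integrals to calculate the yields you report.

To explain the level trace, prepare semiquinone with just enough dithionite to maximize the 377 nm peak. Keeping oxygen out, mix in your usual amount of partner and no further reductant. Does absorbance quickly fall below the dilution-corrected sum of the two solutions? If so, and the partner stays oxidized while EPR shows the radical intact, binding is the likely cause. This has only been established for one pair, and may explain just part of the cancellation.

Your 650 nm data provide a cross-check. If every protein forms the charge-transfer complex and each decay gives two semiquinones, expect 2 × fractional decay × 25 μM radical. Other electron acceptors alter that balance.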